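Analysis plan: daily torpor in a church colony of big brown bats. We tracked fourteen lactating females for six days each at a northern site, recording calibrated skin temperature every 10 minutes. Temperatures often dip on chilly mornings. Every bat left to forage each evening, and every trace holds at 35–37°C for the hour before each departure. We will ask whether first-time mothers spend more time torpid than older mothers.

We will use pre-emergence skin temperature as the reference for a warm bat. That choice fails when bats remain cold for days or leave without registering warm skin, because the resulting low cutoff conceals torpor. Here, a steady warm plateau precedes every departure, so the usual reference is sound.

For each female, we will average the readings taken just before her departures and subtract 3°C to obtain her cutoff. Two or more consecutive readings below it will count as a bout. A day will run from her final return to the roost until her next emergence, and days missing more than 60 minutes will be excluded. We will sum bout minutes by day and compare the two groups of mothers, treating days as repeated measurements of each bat.

The margin is a convention, and skin temperature only approximates core temperature. We will therefore repeat the comparison with margins of 2°C and 4°C and report daily minimum skin temperature alongside duration.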